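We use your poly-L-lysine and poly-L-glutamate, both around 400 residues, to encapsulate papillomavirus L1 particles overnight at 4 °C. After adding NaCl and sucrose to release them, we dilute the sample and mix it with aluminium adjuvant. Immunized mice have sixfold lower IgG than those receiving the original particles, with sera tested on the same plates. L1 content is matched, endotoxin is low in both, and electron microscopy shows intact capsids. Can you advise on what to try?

My best bet is polymer carryover. Salt and sucrose may only partly dissolve the coacervate, and both polymers remain and can reassociate on dilution. Polylysine may coat L1 and mask epitopes, while polyglutamate may compete for aluminium hydroxide. Either could lower IgG without affecting L1 content or appearance by EM. Neither mechanism is certain, so check for both.

I'd separate the particles before lowering the salt. Release in roughly 0.5 to 1 M NaCl, going higher if turbidity persists or you see droplets under the microscope, and run Sepharose 4 Fast Flow or a similar size-exclusion resin in that buffer. Collect the particles near the void volume, then exchange into your control formulation and remeasure L1. Including 0.01% polysorbate 80 limits losses. A high-salt sucrose or iodixanol gradient also works, but ordinary dialysis won't remove polymers this long. A pilot with fluorescent polylysine will show how well it clears.

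Before using more mice, compare original, released and repurified particles, plus particles given the same overnight hold, salt and sucrose without polymers. Run DLS and an ELISA with a conformation-specific neutralizing antibody, such as H16.V5 for HPV16. Then add adjuvant, spin, and measure unbound L1, including a tube without adjuvant because reformed complexes also pellet.

If repurification restores antibody binding or adsorption, carryover is the likely cause. If binding stays low, suspect tightly bound polylysine or altered surface loops, and try higher release salt, shorter polymers or briefer encapsulation. If the polymer-free control also suffers, shorten the salt exposure and check that final salt, sucrose, pH and phosphate match the original formulation.

Once the particles look equivalent, immunize with original, released and repurified material at matched L1 and aluminium doses to see whether removing the polymers restores IgG. Add pseudovirus neutralization to the readout, and try it on your existing sera too, to see whether functional antibody fell as much as total IgG.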